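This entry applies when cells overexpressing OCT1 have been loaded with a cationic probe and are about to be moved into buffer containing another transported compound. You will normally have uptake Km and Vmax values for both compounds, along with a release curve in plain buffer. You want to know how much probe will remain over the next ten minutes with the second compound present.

1. Allow for slower release, with roughly twice the control retention by two minutes, even well below the added compound's Km. Scaling an assumed acceleration by S/(Km + S) can give the wrong direction and size, because uptake constants do not describe the transporter's inner face.

2. Estimate the compound's maximum internal concentration as Vmax × S/(Km + S) × time ÷ cell water volume, where S is its bath concentration. It may reach tens of micromolar within a minute and could obstruct export from inside.

3. Measure release even if the compound fails to inhibit probe uptake, since entry and exit can respond differently. Load for 60 minutes, wash twice, and add buffer with or without compound.

4. Measure cellular probe at zero, 30 seconds, and 2, 5 and 10 minutes, because the gap can open early. Report treated-to-buffer ratios.

5. Repeat in empty-vector cells to establish OCT1 dependence.

Evidence for the doubling is narrow, and the site of inhibition is unproven. Your ratios may instead show faster release or no interaction.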